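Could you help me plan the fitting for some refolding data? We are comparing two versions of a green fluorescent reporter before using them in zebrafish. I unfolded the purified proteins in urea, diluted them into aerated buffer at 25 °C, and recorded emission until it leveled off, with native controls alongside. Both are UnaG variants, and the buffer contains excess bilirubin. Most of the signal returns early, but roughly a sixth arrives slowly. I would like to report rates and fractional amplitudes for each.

The usual approach is to fit exponentials and count every phase, and its flaw appears with GFP-family proteins, which build their own chromophores. Their preparations can contain immature molecules that mature after refolding, so a slow phase matching the dithionite reoxidation rate must be excluded from the folding fractions.

Your reporters are UnaG variants, which fluoresce by binding ready-made bilirubin. They have no chromophore maturation step, so go ahead with the usual analysis, without a dithionite experiment.

First, normalize each trace to its matched native control, and protect the bilirubin solutions from room light. Next, fit F = Σ Ai[1 − exp(−ki·t)], adding terms only while the residuals show reproducible structure. Report every supported rate with its fraction, Ai/ΣAj, including your slow sixth, and take the normalized plateau as the recovery yield.

Because emission requires binding as well as folding, repeat at a second bilirubin concentration. Rates that stay the same are consistent with a conformational step being limiting. Then compare the two variants under identical conditions, with uncertainties from replicate dilutions.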